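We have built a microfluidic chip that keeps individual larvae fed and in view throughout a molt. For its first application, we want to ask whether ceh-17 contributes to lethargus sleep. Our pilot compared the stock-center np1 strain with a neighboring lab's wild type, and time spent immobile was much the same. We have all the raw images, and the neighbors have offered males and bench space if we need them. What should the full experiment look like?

Build it around three strains: verified wild type, your present stock and an outcrossed mutant. The purchased strain harbors fln-2(ot611) as well as np1, and either that allele or another passenger masks the mutant's reduced quiescence. Even a perfect chip would report roughly normal totals for it.

**Prepare the animals first.** Sequence the ot611 site in every strain, including your neighbors' wild type and males. Mate verified males to the mutant, let the hermaphrodite cross-progeny self, and identify offspring homozygous for both np1 and wild-type fln-2. Repeat the backcross to clear more background, and confirm both loci at the end.

**Calibrate the chip.** Confinement can put worms to sleep, so check that awake larvae score as active and paralyzed worms as still. Begin with an image every two seconds, subtract successive images, and define quiescence as change smaller than 1% of body size. Label quiescent stretches longer than six seconds as sleep and the remaining stretches as motion.

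**Run all three strains together.** Match their age, food, temperature and flow. For each ten-minute window, compute quiescent frames over total frames. Add lethargus length, bout durations and transition counts, and inspect locomotion outside lethargus. Expect the outcrossed line to have briefer sleep bouts and longer motion bouts, with lethargus lasting as long as usual.

**Ask whether sleep compensates for activity.** Graph each sleep bout's length against that of the motion bout just before it. Test the genotype by motion length interaction in a mixed model that groups bouts by worm. The rising relationship of wild type is impaired in both mutant backgrounds, so your pilot images may already show a defect.

**Keep the claims narrow.** A deficit uncovered by crossing implies a modifier, but naming fln-2 requires reintroducing its allele alone. Support the role of ceh-17 with rescue or another allele. Because both ALA and SIA neurons express it, assigning the effect to ALA requires targeting that cell.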